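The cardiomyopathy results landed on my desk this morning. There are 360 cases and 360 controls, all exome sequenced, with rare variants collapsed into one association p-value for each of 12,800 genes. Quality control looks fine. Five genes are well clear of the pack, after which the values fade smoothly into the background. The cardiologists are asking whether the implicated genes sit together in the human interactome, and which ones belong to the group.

I can run HotNet2, but it will essentially choose among genes I nominate, because diffusion barely warms the others. How far down the ranking should I go?

Stopping at a 5% false discovery rate (FDR) would mostly repeat the single-gene findings, assuming such a small input runs. Hunting for a kink in the local FDR curve could leave me with far too few genes or far too many. Going down to rank 50 or 100 risks an answer that is mostly noise.

I'll use FDR < 0.5. With p-values ascending, q(i) is the minimum of 12,800 × p(j)/j for j ≥ i. I'll count the interactome genes below 0.5 and, if there aren't 20, extend to the best 20. Needing that extension is normal. Those genes receive −log p as heat, and all others start at zero.

The cardiologists will get all four δ settings, with recurring members, each gene's evidence and any strong loners identified. Since only simulations back this cutoff, I'll also permute case status and redo testing, selection and diffusion for comparison.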